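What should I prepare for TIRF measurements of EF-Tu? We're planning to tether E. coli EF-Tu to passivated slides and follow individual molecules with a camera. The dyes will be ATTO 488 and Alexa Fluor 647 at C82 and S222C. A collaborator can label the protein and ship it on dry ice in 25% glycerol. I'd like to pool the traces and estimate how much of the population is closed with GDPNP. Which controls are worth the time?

The most useful control is protein that hasn't been frozen since labeling, so arrange to label it at your end. This construct can come out of a freeze and thaw with an added population at a FRET efficiency around 0.9 to 1, even when flash-frozen in glycerol. Support for that is anecdotal and it doesn't happen predictably. Still, a camera would record those molecules just as a confocal detector would, and you might classify them as closed.

Image the fresh protein with GDP, using your intended tether, buffer and corrections. Nonphosphorylated EF-Tu should be mainly open, with no distinct population above about 0.9. Repeat this to confirm that it is reproducible. GDPNP is a poor test of sample quality because it promotes real closing.

If you also want to use shipped tubes, build a GDP histogram from each one on the same setup and compare it with the fresh result. Take matching tubes on to GDPNP. If the high-FRET fraction has increased, set that tube aside and collect your traces from freshly labeled protein.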